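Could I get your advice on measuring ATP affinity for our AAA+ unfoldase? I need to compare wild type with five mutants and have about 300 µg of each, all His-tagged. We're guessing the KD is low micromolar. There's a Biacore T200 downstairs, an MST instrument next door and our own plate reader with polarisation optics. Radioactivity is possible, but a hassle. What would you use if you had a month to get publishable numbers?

I'd use your plate reader for fluorescence polarisation with a labelled nucleotide, then compete it off with unlabelled ATP. That gives you the affinity of the real ligand, and all six proteins can run together.

Protein is your main constraint: 300 µg of a 50 kDa subunit is 6 nmol. A twofold series from 30 µM in 15 µL wells uses about 1 nmol, so optimise on wild type and budget carefully.

- Start with 10 to 20 nM BODIPY FL ATPγS in black, low-volume, nonbinding 384-well plates. Use 25 mM HEPES pH 7.5, 150 mM KCl, 5 mM MgCl2 and 0.01% Tween 20.
- Titrate each protein once, then run three independent competitions with protein near the probe KD and nucleotide from about 0.1 µM to 1 mM.
- Hydrolysis is the main trap, since micromolar enzyme can quickly turn ATP into ADP. Use ATPγS for the main comparison, reading promptly and checking for drift because it can hydrolyse slowly. Use ATP itself only where turnover is negligible, such as in a Walker B mutant.
- Fit an exact competition model, which accounts for depletion. Report apparent KDs per subunit, since the sites may differ and nucleotide can promote hexamer formation.

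Spend week one on wild type, the next two on mutants, and the last confirming key differences by MST.

MST is also my fallback if the probe binds poorly or protein runs short. Use about 50 nM protein with 25 nM RED-tris-NTA dye, bearing in mind that hexamers may dissociate at that concentration. If both fail, DRaCALA with radiolabelled nucleotide is worth the hassle. I'd skip SPR, because ATP gives a small signal and immobilisation can disrupt the ring.

Before starting, check A260/A280. A ratio well above 0.6 suggests copurified nucleotide or nucleic acid, which could masquerade as a difference between mutants.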